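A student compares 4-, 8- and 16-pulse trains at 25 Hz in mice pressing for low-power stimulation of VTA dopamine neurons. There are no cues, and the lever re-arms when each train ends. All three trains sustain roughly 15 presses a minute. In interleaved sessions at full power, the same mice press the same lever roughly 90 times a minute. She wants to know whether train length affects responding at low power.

**1. When can immediate re-arming conceal differences between trains?**

It does so when every train drives the animal near its maximum pressing speed. A lockout of about 1 s after train offset can then separate them, as moderate press requirements sometimes may. Either needs a local pilot because labs get different results, with some mice slowing sharply at 3 s and trained rats persisting on 20 s intervals.

**2. Could that ceiling explain her similar rates?**

It could not. These mice press about six times faster at full power, so they have plenty of room to speed up. Nor are they short of available rewards, since each train lasts under a second and presses average four seconds apart.

**3. How should she proceed?**

She should keep her schedule and analyze the data she has. She can square-root the counts, compare train lengths within mice, and report the differences with confidence intervals. Narrow intervals around zero would mean that length has little effect on responding at this power. Adding a lockout could simply push modest rates to the floor.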